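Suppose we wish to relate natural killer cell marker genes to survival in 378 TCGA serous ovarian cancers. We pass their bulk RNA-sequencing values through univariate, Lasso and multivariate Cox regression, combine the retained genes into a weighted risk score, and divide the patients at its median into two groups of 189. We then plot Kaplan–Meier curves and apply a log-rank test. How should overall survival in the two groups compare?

Each processing step shapes what the curves can mean. Bulk extraction pools tumour, stromal and immune RNA, so a nominal natural killer marker may report T cells, stroma or tumour purity. This affects the biological meaning of the score, but not its direction. The median split discards some information, although 189 patients per group leaves ample power for a moderate difference.

The split also leaves the groups unmatched for age, stage and residual disease. An imbalance could contribute to the gap, but erasing or reversing it would require the higher-scoring group to have markedly better clinical features. That is unlikely, particularly as most patients in this cohort have advanced, high-grade disease. Adjustment matters for claiming independent prognostic value, but scarcely alters the prediction for these curves.

The regression steps have the largest side effect. Besides finding real associations, they select and weight chance associations with these patients' deaths. A higher score is defined to mean a higher fitted hazard, and the log-rank test then reuses the same outcomes. With many candidate genes, this can produce substantial separation even without real signal. It strengthens the expected difference while making the nominal p value overoptimistic.

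The high-score group should therefore have clearly shorter overall survival, with its Kaplan–Meier curve below that of the low-score group. As rough estimates, the hazard ratio should be 1.5 to 2.5, with median survival differing by one to two years and a log-rank p value probably below 0.001. That separation is largely expected from how the score was built. Establishing prognostic value requires applying the fixed score to an independent cohort with clinical adjustment, where the gap will probably be smaller.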